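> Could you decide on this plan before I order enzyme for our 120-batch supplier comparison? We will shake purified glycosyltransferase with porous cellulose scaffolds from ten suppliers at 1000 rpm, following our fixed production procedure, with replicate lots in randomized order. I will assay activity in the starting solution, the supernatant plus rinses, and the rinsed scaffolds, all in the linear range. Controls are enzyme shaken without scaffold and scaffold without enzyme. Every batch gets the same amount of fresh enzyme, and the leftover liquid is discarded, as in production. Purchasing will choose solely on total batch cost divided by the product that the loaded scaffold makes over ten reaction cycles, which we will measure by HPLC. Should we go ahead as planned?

The part of your plan that most deserves a second look is shaking at 1000 rpm. Proteins can unfold at a constantly renewed air-liquid interface, and your scaffold-free control represents that loss only if enzyme suffers equally with and without cellulose. It may not. A scaffold that binds quickly could shelter the enzyme, while the control stays exposed throughout. Activity missing from the supernatant could then be misassigned between binding and inactivation, distorting a calculated immobilization yield.

Would that change what you buy? Purchasing uses total batch cost divided by product measured directly by HPLC, and neither number depends on that yield. Every batch is charged for the same fresh enzyme, and the leftover liquid is discarded, so enzyme destroyed and enzyme left unbound cost you exactly the same. If a scaffold wins by protecting enzyme from shaking, it should have that advantage in production too, because the procedure is identical. Gentler mixing would make the comparison less relevant.

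Porous supports also limit diffusion, so the activity of a rinsed scaffold may understate how much functional enzyme it holds. But you are paying for product, and enzyme that substrate cannot reach deserves no credit. Similarly, a scaffold might load well and then leak or lose activity, which would fool a single initial assay. Your ten cycles capture that decline over the very period purchasing has chosen.

That leaves the chance of mistaking something else for a supplier difference. Enzyme stock could drift over 120 batches, or one lot could be unusually good, but randomized order, starting activity measurements and replicate lots cover those possibilities. Material released from cellulose could interfere with a sugar-related assay, but your scaffold-only control would reveal that background.

I am confident that the comparison answers the purchasing question, since the uncertainty about where the lost activity went never enters the ranking. Order the enzyme and go ahead as planned.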